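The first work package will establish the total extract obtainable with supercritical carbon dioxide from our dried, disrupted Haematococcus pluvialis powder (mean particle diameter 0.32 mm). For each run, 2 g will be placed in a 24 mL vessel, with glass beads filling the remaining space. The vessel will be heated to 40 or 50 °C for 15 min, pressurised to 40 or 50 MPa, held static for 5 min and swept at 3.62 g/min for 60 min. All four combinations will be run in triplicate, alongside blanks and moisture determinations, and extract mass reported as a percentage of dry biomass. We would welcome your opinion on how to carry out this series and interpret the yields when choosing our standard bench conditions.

The series is suitable for choosing bench conditions and can be run as proposed. Select the combination with the highest blank-corrected yield on a dry basis, or the milder one where yields are indistinguishable within replicate scatter.

The one setting I considered more closely was the fixed flow rate, since a fast sweep shortens the contact between each portion of carbon dioxide and the powder. Each run passes about 217 g of solvent, or roughly 110 g per gram of biomass. Assuming a free volume of roughly 10 to 15 mL and a density near 0.95 g/mL, residence time is about three to four minutes, and the bed is flushed some 15 to 20 times. At these pressures, a rough oil solubility of 1% by mass gives capacity for about 2 g of extract, whereas the charge probably holds only 0.4 to 0.8 g. The solvent therefore need not approach saturation, and the small, disrupted particles have a full hour to release their accessible lipid. A moderate change in flow would mainly alter how early the extract arrives, with little effect on the final mass. All four conditions also share the same flow, so I see no reason to add it as a factor.

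In practice, use one well-mixed batch of powder, pack the vessel consistently and randomise the run order. Depressurise slowly, recover material from the outlet line in the same way each time, and dry the extract to constant mass away from light.

Report means and standard deviations, and analyse pressure, temperature and their interaction together. Higher pressure may help modestly, and at these pressures the warmer setting may also help, but differences could well be small because all four conditions should recover most of the accessible lipid. Similar yields would be a useful outcome, justifying 40 °C and 40 MPa as the standard.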